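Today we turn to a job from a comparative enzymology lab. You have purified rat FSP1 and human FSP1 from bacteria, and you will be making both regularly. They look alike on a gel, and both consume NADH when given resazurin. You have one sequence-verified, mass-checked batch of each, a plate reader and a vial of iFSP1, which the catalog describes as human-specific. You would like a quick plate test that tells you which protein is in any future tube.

It is tempting to add plenty of inhibitor and insist that the rat enzyme carry on untouched. But that catalog description reflects behavior in cells. Purified mouse FSP1 is inhibited in this assay, with an IC50 around 13 μM, compared with around 0.33 μM for human. At 30 μM, you would expect perfectly good mouse protein to lose about two thirds of its activity. Those values come from a single laboratory, and we cannot assume that rat matches mouse, so we measure.

First, fix the NADH and resazurin concentrations at those you will use routinely, because IC50 can shift with substrate.

Second, titrate iFSP1 against both verified batches, from about 0.01 to 100 μM if it stays dissolved. Everything else rests on these curves.

Third, subtract the no-enzyme rate, divide by the blank-corrected solvent rate, and fit fraction remaining = 1/[1 + ([I]/IC50)^h]. Let the slope h vary, and assume 1 only for planning.

Fourth, choose your test dose as √(IC50 human × IC50 rat). For human and mouse, this comes to about 2 μM, predicting roughly 14% and 86% activity remaining. For rat, use your own number. If someone insists on 30 μM, read the expected activity from your curve, treat that well as weak evidence of species, and add the lower dose.

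Fifth, repeat on independent days with both references on the plate. Set acceptance ranges from those runs and check that they do not overlap. Send any ambiguous tube for a full titration or intact mass.

Finally, if you include a control inhibitor said to work across species, give it its own curve for each enzyme. Similar binding affinities do not guarantee similar inhibition. And remember that inhibiting a rodent enzyme in a well does not make iFSP1 suitable for rodent cells or animals.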